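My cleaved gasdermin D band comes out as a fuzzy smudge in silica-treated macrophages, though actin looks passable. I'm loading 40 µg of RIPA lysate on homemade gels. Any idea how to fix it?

I'd suspect the gel and loading first, since 30 kDa bands spread near the front of a low-percentage gel, and merely passable actin suggests a general running problem. Try 15 to 20 µg on a fresh 12% gel with new running buffer, at 80 V through the stack and 110 to 120 V afterwards.

The prestained ladder helps separate the causes:

- If the ladder is fuzzy too, make fresh APS, check the Tris buffers (pH 6.8 and 8.8), and leave a centimetre of stacking gel below the wells. Borrowing a precast gel settles this quickly.
- If all the sample lanes smear, suspect excess detergent, salt or DNA. Load a smaller volume, sonicate briefly, and heat with fresh reducing agent.
- If only silica lanes smear, suspect particle carryover or proteases from damaged lysosomes. Spin at 16,000 g for 10 minutes and avoid the pellet. If that fails, lyse fresh cells directly in hot SDS sample buffer, then spin.
- If only cleaved GSDMD stays fuzzy, you may be overexposing a weak signal. Use 0.2 µm PVDF and a cleavage-specific antibody overnight at 4°C.

Include an LPS plus nigericin sample to show what a good band looks like. Dying cells also shed the fragment, so harvest earlier or precipitate serum-free supernatant if it's faint.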